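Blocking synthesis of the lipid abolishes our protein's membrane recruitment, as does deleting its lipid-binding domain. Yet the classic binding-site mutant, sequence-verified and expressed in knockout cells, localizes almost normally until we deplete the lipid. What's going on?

My best bet is that the mutant still binds the lipid. Classic substitutions often weaken binding without eliminating it, and your depletion result shows that its recruitment remains lipid dependent. I would consider these explanations, in order:

1. Residual affinity is enough. Abundant lipid, overexpression or oligomerization can hide a large loss of affinity. Express the mutant near endogenous levels, and try a charge reversal or a second substitution at a headgroup contact.

2. The domain has another lipid-binding surface. Some PH domains, for example, use a noncanonical pocket, which matters especially if your mutation was borrowed from a homolog. Look for conserved basic patches on a structure or model, then mutate them alone and with the classic site.

3. A lipid-dependent partner recruits the domain. Deletion would remove that protein contact while the point mutation spares it. Find candidates by comparing proximity labeling of the full-length and deletion proteins, then knock them down.

4. Depletion changes the membrane more broadly, affecting charge or trafficking. Check an unrelated marker of that compartment, and use acute depletion or lipid add-back if possible.

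The quickest discriminating experiment is liposome flotation with purified wild-type and mutant proteins, ideally full length. For a phosphoinositide, try 0, 0.5, 1, 2 and 5 mol% in a realistic lipid background at about 150 mM salt, with a charge-matched control. Avoid relying on lipid strips, which report affinity poorly. A shifted binding curve supports residual affinity, nearly normal binding suggests another surface, and no binding despite a working wild type points toward indirect recruitment.

If purification is difficult, titrate depletion in cells and measure membrane-to-cytosol ratios at matched expression. A weakened binder should leave the membrane before wild type. You can start today by reanalyzing your images, since the defect may show only in the dimmest cells.

Until you have a folded mutant that demonstrably fails to bind, don't interpret rescue by this one as evidence that lipid binding is dispensable.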